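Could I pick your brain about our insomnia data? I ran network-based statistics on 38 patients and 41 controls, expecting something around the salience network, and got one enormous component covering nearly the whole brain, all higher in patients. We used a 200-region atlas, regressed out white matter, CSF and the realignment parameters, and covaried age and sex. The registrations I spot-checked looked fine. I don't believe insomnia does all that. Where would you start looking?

I'd start with head motion. A brain-wide increase usually reflects a shared artefact, and your regressors leave plenty of motion and breathing effects behind. Plot each person's mean connectivity across all edges against mean framewise displacement (FD), coloured by group, then view carpet plots for the highest scorers.

1. If connectivity tracks FD, use 24 motion parameters plus aCompCor, censor frames above about 0.2 to 0.3 mm, exclude people with under five minutes left, and covary mean FD. Similar group means don't rule out motion, since steady jitter and rare jerks can average the same. If the effect persists, compare the FD traces' spread, skewness, frequency balance and autocorrelation, and try covarying about five principal components of these features and mean FD, though this can also remove real differences.
2. If you see broad bands while the head is still, suspect breathing or drowsiness. Both increase the global signal and could differ in insomnia, so compare global signal amplitude, sleepiness, hypnotic use and scan time between groups.
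3. If the groups separate into clean clusters, check for a protocol or processing difference, especially whether everyone's matrices came from denoised data.
4. If the shift is small, check your component-forming threshold, since lenient ones join everything together. Try t values of 3.1 and 3.5, reporting both.

Then rerun with global signal regression or mean connectivity as a covariate. If the component vanishes, it was largely a global offset, though that alone doesn't prove artefact. Report both versions, and test your hypothesis directly by comparing average salience network connectivity, since NBS only supports conclusions about the component as a whole.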